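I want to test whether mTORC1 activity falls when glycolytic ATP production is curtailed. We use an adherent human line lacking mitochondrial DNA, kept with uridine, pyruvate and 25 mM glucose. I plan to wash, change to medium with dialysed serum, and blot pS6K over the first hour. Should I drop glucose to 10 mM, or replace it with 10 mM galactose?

**Best answer:** Your second option closes one energy route and reads a signal that another might sustain. Such designs can make the closed route look unimportant. In LPS-activated dendritic cells, for instance, galactose supports enough respiration to keep AMPK off and mTORC1 on, so their glucose dependence must be tested by lowering glucose alone.

That rescue requires a working respiratory chain. Mitochondrial DNA encodes essential parts of it, and your cells have none. They cannot make up the ATP by respiring, even with pyruvate present.

Choose galactose. At 10 mM, glucose would still feed glycolysis generously, whereas galactose supports very little. Wash, switch to 10 mM galactose, and compare pS6K over your planned hour with that in cells given fresh 25 mM glucose.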